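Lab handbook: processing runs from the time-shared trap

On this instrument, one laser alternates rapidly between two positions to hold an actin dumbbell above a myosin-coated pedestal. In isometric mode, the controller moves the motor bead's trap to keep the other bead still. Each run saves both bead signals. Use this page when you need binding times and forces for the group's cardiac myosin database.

1. **Compute covariance over 8–15 ms and fit two Gaussians.** Binding lowers covariance, so round trips from the upper mean to the lower identify candidates. Set their edges at the least-overlap threshold.
2. **Establish resting motor-bead force and noise from long unbound intervals nearby.** Short intervals may still carry load.
3. **Combine candidates separated by under two windows with no return to resting force.** This step matters most. During feedback, covariance can briefly reach the upper mean while myosin remains attached, producing falsely short events. Requiring both conditions preserves true rebinding.
4. **Only now reject events under two windows.** Earlier rejection would destroy pieces of longer attachments. Save the cutoff for rate fitting.
5. **Average force, excluding 2 ms at either end, and subtract the settled baseline after final release.** A baseline taken between fragments understates load.
6. **Review force overlays, log the fraction combined, and refit with other gap limits and without combining.** Our limit is a practical choice, and weak loads or slow feedback can hide real detachments.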